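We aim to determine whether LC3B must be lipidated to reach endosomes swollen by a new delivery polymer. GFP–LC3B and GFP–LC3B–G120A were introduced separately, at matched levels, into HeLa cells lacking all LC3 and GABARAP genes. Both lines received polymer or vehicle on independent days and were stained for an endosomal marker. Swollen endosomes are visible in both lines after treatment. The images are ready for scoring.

Counts of this kind arise when a fluorescent reporter concentrates on a membrane enough to stand out from the cytosol. A mutant may stay diffuse because it cannot bind or, possibly, because endogenous lipidated LC3 is recruited ahead of it. That second possibility is why an unfamiliar response in wild-type cells calls for testing both reporters in ATG5 knockouts.

Our host cells make no LC3 or GABARAP proteins of their own, and the reporters never share a cell. G120A thus faces no lipidated competitor, and we will compare the two existing lines directly.

A scorer blind to the groups will count puncta overlapping the endosomal marker. For each reporter and day, induction will equal mean puncta per cell with polymer minus the mean with vehicle. We will report the difference in induction between reporters with a confidence interval, treating days as replicates.

Induction of normal LC3B alone will be taken as support for a lipidation requirement in these cells. Induction of both will indicate that recruitment can occur without lipidation.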